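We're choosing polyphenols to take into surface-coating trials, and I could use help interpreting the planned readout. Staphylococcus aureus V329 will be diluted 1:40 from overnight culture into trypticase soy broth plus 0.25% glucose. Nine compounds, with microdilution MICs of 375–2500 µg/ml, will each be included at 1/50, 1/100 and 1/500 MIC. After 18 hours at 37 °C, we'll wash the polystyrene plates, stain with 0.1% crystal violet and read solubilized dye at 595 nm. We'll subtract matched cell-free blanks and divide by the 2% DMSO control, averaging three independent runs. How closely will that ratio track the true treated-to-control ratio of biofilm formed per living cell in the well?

It should track it closely, within the ordinary scatter of a crystal violet assay.

The stain measures total attached biomass, so your ratio equals the per-cell ratio only if treated and control wells contain similar numbers of living cells. A compound that suppressed growth could therefore look like a biofilm inhibitor. Here, though, the highest dose is just 2% of the MIC, with concentrations spanning 0.75–50 µg/ml overall. Appreciable growth inhibition is unlikely that far below the MIC. Your inoculum is also heavy: a 1:40 dilution needs only about five or six doublings to regain its original density, so even slightly slowed cultures should plateau well before 18 hours.

The matched blanks account for colour or dye binding from the compounds themselves, and the DMSO control accounts for the solvent. A ratio of 0.4 can thus reasonably be read as about 60% less biofilm per living cell. Washing variability will blur small differences, so take forward the compounds that give substantial reductions in all three runs.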